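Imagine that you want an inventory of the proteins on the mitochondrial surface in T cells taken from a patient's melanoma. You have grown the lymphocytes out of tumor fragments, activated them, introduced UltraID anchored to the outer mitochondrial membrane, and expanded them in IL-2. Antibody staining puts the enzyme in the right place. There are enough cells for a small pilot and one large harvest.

Build that pilot around 500 µM biotin for 16 hours, or roughly two hours if you need a time window. Why so much? These are expanded primary human T cells, and the familiar ten minutes at 50 µM can leave a perfectly good enzyme with no visible product. Resist starving them of biotin beforehand, because that can stress them. Their usual medium stays. Nobody should assume these numbers are optimal for tumor-derived cells, so blot against cultures given no extra biotin, and check viability before committing your harvest.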